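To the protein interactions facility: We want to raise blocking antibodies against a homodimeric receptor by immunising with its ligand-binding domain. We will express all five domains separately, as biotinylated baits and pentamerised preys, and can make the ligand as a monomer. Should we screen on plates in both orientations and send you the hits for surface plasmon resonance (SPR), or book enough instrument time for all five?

Thanks for asking before you book. In your first option, pieces cut from a paired protein must pass one assay to reach the next. A piece can fail such a test because of how it is presented, and a second stage that sees only successes can never correct that mistake.

Here, separating the domains may break the dimer, which a pentamer tag need not restore. The plate could then reject your best immunogen and send you off building chimeras.

An isolated domain of a homodimeric receptor can be negative as both bait and prey, yet bind with roughly intact affinity when immobilised for SPR. Crowding on the chip might let fragments pair, or the absence of washes might help. Neither explanation is established, and we don't know how often this happens.

Please book for all five, and send the intact ectodomain and a tag-only reference too, all biotinylated. We will capture about 150 response units of reference on a streptavidin chip, with molar equivalents of the others. Your monomeric ligand should be gel-filtered immediately before we inject it at roughly 0.1 to 10 times the intact KD. Choose as your immunogen a domain that gives specific, saturable binding near that KD, whatever it does on a plate.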